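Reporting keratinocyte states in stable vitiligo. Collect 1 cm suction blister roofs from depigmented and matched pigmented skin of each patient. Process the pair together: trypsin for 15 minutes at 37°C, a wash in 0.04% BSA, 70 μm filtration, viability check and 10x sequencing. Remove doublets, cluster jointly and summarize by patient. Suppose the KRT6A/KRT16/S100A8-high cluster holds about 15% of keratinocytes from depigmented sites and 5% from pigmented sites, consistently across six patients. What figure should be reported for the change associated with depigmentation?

If I follow a keratinocyte through this procedure, it is pulled away from the dermis over perhaps an hour or so, cut free, warmed in trypsin for 15 minutes, then washed and held until capture. It will register injury, and KRT6A, KRT16 and S100A8 are all wound-response genes, so I have to ask whether collection created the cluster.

The timing argues against that. Within minutes the cell can induce FOS, JUN and heat-shock transcripts, but a strong KRT6A/KRT16/S100A8 programme generally takes several hours to build. The digestion is too short, and blistering probably allows only its beginnings. Existing keratin transcripts should also outlast the handling. Both sites undergo the same treatment, so an artefact would need to push an extra tenth of the keratinocytes into this state selectively in depigmented skin, in all six patients. That seems unlikely. A shared background could slightly alter the ratio, but I have no grounds for subtracting one.

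Next I consider whether the cell gets counted at all. Trypsin releases basal and lower spinous cells more readily than upper layers, and filtration removes clumps, so the sample isn't an exact census. Yet recovery of this state relative to other keratinocytes would have to differ more than threefold between sites to create the whole contrast. With matched, jointly processed roofs from stable disease, I'd expect much smaller differences.

I would report an increase of about 10 percentage points, from 5% of recovered keratinocytes in pigmented skin to 15% in depigmented skin, which is about threefold. I'd give the six paired values and a confidence interval from the within-patient differences, and describe it as enrichment of a KRT6A/KRT16/S100A8-high state associated with depigmentation.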